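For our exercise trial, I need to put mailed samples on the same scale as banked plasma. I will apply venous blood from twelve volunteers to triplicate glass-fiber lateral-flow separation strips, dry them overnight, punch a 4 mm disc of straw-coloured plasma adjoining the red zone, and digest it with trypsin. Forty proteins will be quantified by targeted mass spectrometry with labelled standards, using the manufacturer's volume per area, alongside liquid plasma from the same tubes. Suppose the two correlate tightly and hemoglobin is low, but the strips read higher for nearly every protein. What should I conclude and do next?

A rise shared by nearly all forty proteins points to something common, most likely the amount of plasma in the disc. Low hemoglobin argues against red cell leakage, which would also favour particular proteins. Adsorption to the fibres would lower the readings, and labelled standards should correct ion suppression. Better digestion on the strip remains possible, since peptide standards would miss it, but I would expect that to vary considerably between proteins.

The manufacturer's volume per area assumes that plasma is spread evenly. A strip receives a finite amount, and wicking and drying decide where its protein ends up. With little blood or a high hematocrit, the plasma zone will be short and my punch will take a large share of it. With plenty, the zone will be longer and the fibres near the red boundary may stay more fully loaded. Slow drying also allows more time for protein to migrate. My disc could therefore contain more than its nominal share, although I cannot infer the gradient from one position.

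Tight correlation makes a single correction factor tempting, but these strips were loaded under controlled conditions. Mailed samples will vary in volume, and exercise can change hematocrit, so the bias could follow the very effect I am testing. Normalising to albumin or total protein would also remove real hemoconcentration.

I will treat the excess as a probable sampling bias and hold off on converting values. Using fresh blood from volunteers spanning our hematocrit range, I will load low, recommended and high volumes, then assay consecutive discs from the red boundary to the plasma front against matched liquid plasma. If one position gives a steady ratio across loads and donors, I will fix the punch there and derive the conversion from it. If none does, the strips can support relative protein composition, but absolute comparison with the bank will need volumetric collection.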